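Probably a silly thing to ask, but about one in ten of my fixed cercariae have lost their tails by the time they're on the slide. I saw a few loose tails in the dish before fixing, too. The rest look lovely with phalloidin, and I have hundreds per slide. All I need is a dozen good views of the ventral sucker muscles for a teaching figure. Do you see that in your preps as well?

Losing one tail in ten is normal, and nothing here suggests a problem with your prep. The junction between body and tail is built to break, so some separate during swimming and more come off with pipetting. The loose tails in the dish show that it started before fixation. Tail loss doesn't disturb the ventral sucker muscles, so use the slides you have.

For the figure, pick animals lying ventral side up with a round, unsquashed sucker. Tailless ones are fine for close-ups. Take stacks with a 60x or 63x oil objective at about 0.3 µm steps, and project only the slices containing the sucker so that body wall muscle doesn't obscure it. One intact cercaria at low magnification will help students get their bearings.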